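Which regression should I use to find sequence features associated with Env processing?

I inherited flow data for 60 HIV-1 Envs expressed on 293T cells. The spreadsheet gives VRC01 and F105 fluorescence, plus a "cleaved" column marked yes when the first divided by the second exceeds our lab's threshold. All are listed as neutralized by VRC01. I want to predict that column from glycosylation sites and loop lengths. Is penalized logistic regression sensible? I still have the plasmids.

Most people would fit that model straight away, but check the labels first. Cleaved, well-expressed Envs can barely stain with either antibody when their CD4 binding site is shielded, despite being neutralized by VRC01. Your model could then report a shielding glycan, such as the one at 197, as an obstacle to cleavage.

Bright VRC01 rows remain informative. Restain the dim ones with 2G12 and PGT121 for expression, since either epitope can be absent, and titrate PGT151, PGT145 and the non-neutralizers F105, b6 and 39F. Subtract mock throughout, then divide each signal by the expression marker's. Calibrate on cleaved and uncleaved controls using that same marker.

Label strong PGT151 with weak non-neutralizers "provisionally cleaved", ignoring VRC01 and treating PGT145 as optional support. Label strong non-neutralizers "uncleaved or open". Expressed Envs binding neither are "unresolved" and must not become negatives.

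Nobody has established how common this mislabeling is. Verify provisional and unresolved calls with matched cleavage-defective mutants and gp120/gp160 blots of plasma membrane Env, then fit your regression.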